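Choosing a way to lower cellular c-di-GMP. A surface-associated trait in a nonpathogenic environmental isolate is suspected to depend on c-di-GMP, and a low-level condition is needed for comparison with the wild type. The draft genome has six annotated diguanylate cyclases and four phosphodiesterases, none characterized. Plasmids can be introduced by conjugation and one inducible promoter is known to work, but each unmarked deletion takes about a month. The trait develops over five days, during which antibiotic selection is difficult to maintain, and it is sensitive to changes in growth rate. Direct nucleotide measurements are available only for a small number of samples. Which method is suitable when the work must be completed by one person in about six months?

I would express a well-characterized heterologous phosphodiesterase, such as E. coli PdeH (YhjH) or Pseudomonas aeruginosa PA2133, from a single chromosomal copy under the working inducible promoter. Mini-Tn7 is a good choice if the isolate has a usable site downstream of glmS, since it can be conjugated and is stable without selection. Deleting all six cyclases would consume the whole six months, and single deletions may be masked by redundancy.

Build a catalytically dead version alongside it, changing the EAL glutamate to alanine, to control for protein burden. Titrate the inducer and choose the lowest effective dose that leaves growth unchanged in the assay medium. Replenish it during the five days if it is metabolized or unstable, and include uninduced cultures, because leakiness alone can lower c-di-GMP.

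Spend the nucleotide measurements on wild type, active and dead strains in triplicate under assay conditions, using any extra samples to confirm that the reduction lasts to day five. Allow two months for construction, one for validation and two for experiments, leaving one spare.

If Tn7 fails, insert the cassette at a neutral site by allelic exchange, or use a plasmid with a stabilizing partition system and check retention at the endpoint. If c-di-GMP falls but the trait persists, a locally acting cyclase remains possible, and one or two deletions become worthwhile.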